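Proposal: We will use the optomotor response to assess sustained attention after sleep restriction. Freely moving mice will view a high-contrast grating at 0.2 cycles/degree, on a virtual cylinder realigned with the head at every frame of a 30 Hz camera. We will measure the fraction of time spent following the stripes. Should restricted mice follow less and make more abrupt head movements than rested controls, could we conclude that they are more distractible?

Review: In this design, the behavior being measured also controls the stimulus. That allows a small reaction to change the scene, provoke a further reaction and keep itself alive. Groups given identical settings may then receive quite different stimulation.

Realigning the cylinder dilates the stripes on one side. When rapid, this can agitate mice, probably through a looming response, and their jerks produce further realignments. The evidence is qualitative, but such a loop could yield both of your proposed signs. If sleep restriction merely changes how easily mice startle, you could report an attention deficit that the rig had created.

Please slow the realignment deliberately before making this comparison. Begin by averaging head position over 20 frames, accepting about 0.3 seconds of lag, and exempt stripe rotation and scoring angles from the filter. Choose the final window from the behavior of live mice, both rested and restricted, however little noise the tracker has. Log head and cylinder positions, lengthen the window until jerks and shifts stop triggering one another, and specify that single setting for both groups.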